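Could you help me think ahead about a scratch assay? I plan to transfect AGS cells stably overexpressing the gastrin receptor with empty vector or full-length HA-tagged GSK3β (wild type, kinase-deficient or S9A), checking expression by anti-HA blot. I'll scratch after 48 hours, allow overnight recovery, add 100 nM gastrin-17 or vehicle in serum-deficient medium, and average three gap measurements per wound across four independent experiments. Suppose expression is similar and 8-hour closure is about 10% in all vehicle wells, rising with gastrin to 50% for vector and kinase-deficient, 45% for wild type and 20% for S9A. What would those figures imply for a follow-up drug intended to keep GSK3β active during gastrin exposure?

Phosphorylation at serine 9 switches GSK3β off, so S9A escapes that control while wild type remains susceptible. Over 8 hours in serum-deficient medium, cell division contributes little, so closure mainly reflects migration.

Gastrin adds 40 percentage points of closure with vector, 35 with wild type and only 10 with S9A, a reduction of about 75%. Similar expression and equal vehicle closure argue against unequal protein levels or generally impaired cells. Your figures therefore support the idea that gastrin needs to inactivate GSK3β to drive migration fully. A drug that kept the kinase active as effectively as S9A should substantially blunt gastrin-stimulated closure, with little effect on basal closure.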